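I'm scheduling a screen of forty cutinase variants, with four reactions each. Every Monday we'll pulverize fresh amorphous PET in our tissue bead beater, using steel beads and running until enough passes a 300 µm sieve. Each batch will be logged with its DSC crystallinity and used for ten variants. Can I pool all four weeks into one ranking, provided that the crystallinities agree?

Pooling assumes that separately processed batches are interchangeable, and you have only one property to vouch for that. If preparation alters something else, every measurement on a batch shares the error, and replication merely makes the wrong value more precise.

Milling can turn mobile amorphous PET into rigid amorphous PET, which is less digestible, while leaving crystallinity almost untouched. Frictional heat is the probable cause. Whether your bead beater does this needs checking, but its run time will vary, and a week of harder beating could push ten good variants down the ranking together.

I would prepare all the powder beforehand, freezing the pellets in liquid nitrogen and keeping them cold, and allow a day for calorimetry before the screen. For each run, compare both amorphous fractions with unground pellets, using triplicate first heatings with heat capacity calibrated. Divide the height of the glass-transition step by 0.405 J/(g·K) for the mobile fraction, then subtract that and crystallinity from one for the rigid fraction.

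Provisionally allow five percentage points on each amorphous fraction and three on crystallinity. Refine these limits from your scatter, because an error of just 0.02 J/(g·K) shifts the mobile estimate by five points. Blend only the runs that match the pellets on all three, and draw every week's substrate from that blend.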